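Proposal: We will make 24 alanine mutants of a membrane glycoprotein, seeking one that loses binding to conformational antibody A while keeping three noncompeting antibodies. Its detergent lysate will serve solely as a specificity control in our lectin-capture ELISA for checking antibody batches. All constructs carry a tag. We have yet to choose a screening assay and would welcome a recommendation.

Review: Antibody binding can vary with how an antigen is presented, so a result from one format may not carry over to another. In particular, mutants that look intact in lysates can look misfolded in cells. That misleads only when the conclusion reaches beyond the solubilized protein. Your product is the solubilized protein, used on a lectin plate, and ELISA measures its binding directly.

Screen with your ordinary lectin-capture ELISA, in the same detergent as the batch checks. Titrate lysate and antibodies into the linear range, subtract mock, and choose a well-expressed mutant giving below 25% of wild-type binding with A and above 75% with the other three.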